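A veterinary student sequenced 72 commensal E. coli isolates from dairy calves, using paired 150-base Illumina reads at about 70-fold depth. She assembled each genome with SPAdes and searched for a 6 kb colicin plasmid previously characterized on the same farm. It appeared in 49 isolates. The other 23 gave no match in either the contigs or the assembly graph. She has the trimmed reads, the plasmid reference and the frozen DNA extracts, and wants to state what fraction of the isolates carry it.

**1. Her essential next step is to look for the plasmid in the reads of all 23 apparent negatives. Why?**

SPAdes can discard a whole plasmid even when the reads suffice to rebuild it. The contigs and final graph come from the same simplification process, so her two searches amount to one check. Good depth and success in other isolates offer no guarantee. Perhaps a few percent of plasmids disappear this way, but the evidence is narrow and her plasmid could fare very differently. Removal of sequences with unusual coverage is a possible, unproven cause.

**2. How should she check each isolate?**

She should map its trimmed reads to the plasmid and its own assembly together, so that shared sequences show up as ambiguous, and calculate two values:

- Breadth = covered plasmid bases / plasmid length.
- Relative depth = median plasmid depth / median chromosomal depth.

This mapping procedure has not been formally validated, so she should set thresholds with confirmed carriers and negative controls. Nearly complete coverage at carrier-like depth means presence. Coverage of mobile elements alone is insufficient, and very low relative depth may mean contamination or carriage by few cells.

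She should then reassemble with plasmidSPAdes and repeat her search, especially where mapping is positive. An empty result does not prove absence, because that program misses plasmids with chromosome-like coverage. PCR on the sequenced extract resolves doubtful cases.

**3. What can she report?**

For now, prevalence is at least 49 of 72, and the remainder are "not detected in the assembly". After checking, she adds any newly identified carriers. Isolates with adequately deep reads but no plasmid-specific coverage become "not detected in the reads". Even that wording leaves open loss during culture, extraction or library preparation.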